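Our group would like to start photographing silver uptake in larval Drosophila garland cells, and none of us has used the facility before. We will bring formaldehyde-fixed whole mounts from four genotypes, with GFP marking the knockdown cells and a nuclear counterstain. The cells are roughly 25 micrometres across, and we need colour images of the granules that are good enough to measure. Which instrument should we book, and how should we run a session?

Book the upright widefield with the colour camera and fluorescence, and ask for training in your first session. Brightfield shows the silver granules, and fluorescence identifies the cells. A confocal is only worth it if overlapping cells make the GFP impossible to assign.

Use the 40x objective, moving to 63x or 100x oil if you need individual granule sizes. Mount under No. 1.5 coverslips with spacers to avoid squashing the cells, and bring larvae fed no silver as a blank.

Let the lamps stabilise, set Köhler illumination and white balance on an empty area. Turn off automatic adjustments, set gamma to 1 and expose so the background sits at about 80% of saturation. Record these settings, including the condenser aperture, and reuse them every time.

Silver granules can be faint yellow until UV turns them permanently brown, so every cluster needs an equal dose. Find clusters in brightfield, never by DAPI, and choose cells by GFP so that granule darkness cannot bias you. Capture GFP and counterstain first at fixed exposures, since UV bleaches them. Then illuminate through the DAPI cube, blanks included, for about 10 seconds with a mercury lamp, checking on a spare control that longer adds no darkening. Finally, take brightfield at several depths, including the nuclear plane. Save uncompressed TIFFs with the scale, plus an empty field and a dark frame for correction.

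Aim for about ten larvae per genotype and five to ten cells each, treating the larva as the replicate. Interleave coded slides from all four genotypes in every session, and photograph one UV-darkened reference cluster each time to catch drift. Book about three hours initially, and try measuring those images in Fiji before collecting the rest.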